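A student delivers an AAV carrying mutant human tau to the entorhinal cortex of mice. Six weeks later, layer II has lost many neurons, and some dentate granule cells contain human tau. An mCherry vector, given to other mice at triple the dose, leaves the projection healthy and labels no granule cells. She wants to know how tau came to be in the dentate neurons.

**What leading explanation competes with tau transfer?**

Dying terminals may release vector, which transduces granule cells so that they make tau themselves.

**Does the high-dose mCherry control favor tau transfer?**

No. It tests only intact axons. The same reporter can appear downstream once the projection degenerates.

**What should she do?**

She should co-inject mCherry and toxic tau vectors, matching the mCherry-only group for capsid, promoter, timing and total particles. Red granule cells appearing only with degeneration indicate nonspecific spread. Because evidence for vector release is indirect, she should also probe those cells for transgene RNA.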